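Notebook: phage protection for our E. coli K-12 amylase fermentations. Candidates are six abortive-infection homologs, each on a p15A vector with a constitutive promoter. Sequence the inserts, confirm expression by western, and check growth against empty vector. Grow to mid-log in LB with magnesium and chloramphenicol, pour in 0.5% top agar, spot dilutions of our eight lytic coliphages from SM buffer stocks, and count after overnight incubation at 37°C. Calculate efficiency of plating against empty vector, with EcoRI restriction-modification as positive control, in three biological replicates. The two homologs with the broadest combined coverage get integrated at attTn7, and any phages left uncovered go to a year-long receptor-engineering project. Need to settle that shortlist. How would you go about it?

What does a plaque count actually tell me here? It records whether one infection spreads far enough to become visible. An abortive-infection system that stops nearly all progeny will lower that count, but one that cuts the burst from roughly a hundred to ten may give just as many plaques, only smaller. That homolog would score like empty vector, although it might usefully slow an outbreak in liquid. EcoRI wouldn't expose this blind spot, since it only shows that the assay detects a strong block.

The mismatch can also run the other way. Infected cells die or arrest even when the defense works, so a homolog with excellent plating numbers could still lose a heavily contaminated culture. Concentrated spots may likewise clear without any phage multiplication, although the dilution series should distinguish that from discrete plaques.

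I'm less worried about absent protein or sick lawns, because the westerns and growth comparison cover those. Chloramphenicol is shared with the resistant empty-vector control, and soft agar with magnesium is reasonable for coliphages.

Gene dosage does concern me. Moving from roughly ten p15A copies to one attTn7 site could weaken protection, so coverage on the plasmid may not carry over. With a year of receptor engineering riding on each uncovered phage, I wouldn't let counts alone decide.

I would keep the plating screen and make two additions. First, challenge all six homologs and empty vector with each phage in liquid, at multiplicities of roughly 0.01 and 5, following growth in production medium at process temperature. Shortlist mainly on protection at the low dose, which better resembles early contamination, using the high dose to show its limits. Second, repeat that challenge on the integrated strain before assigning any phage to receptor engineering. I'm fairly confident that counts alone risk misclassifying coverage, though I can't tell which homologs would be affected.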